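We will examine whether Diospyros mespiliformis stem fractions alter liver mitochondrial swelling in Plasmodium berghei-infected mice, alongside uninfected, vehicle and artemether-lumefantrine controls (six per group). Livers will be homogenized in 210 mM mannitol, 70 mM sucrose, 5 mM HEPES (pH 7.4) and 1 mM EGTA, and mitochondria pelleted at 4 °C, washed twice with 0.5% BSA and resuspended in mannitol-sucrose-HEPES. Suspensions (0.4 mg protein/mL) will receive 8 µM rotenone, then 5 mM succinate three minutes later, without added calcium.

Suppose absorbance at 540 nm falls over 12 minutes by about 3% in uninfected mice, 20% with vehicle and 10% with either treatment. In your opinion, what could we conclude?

Mitochondria scatter less light as they swell, so falling absorbance at 540 nm reports solute and water entering the matrix, typically through the permeability transition pore. Succinate with rotenone energizes them through complex II. With no calcium added, the assay measures their spontaneous tendency to swell.

Could the isolation itself have produced the swelling? That would require appreciable damage from the procedure, yet identically prepared mitochondria from uninfected mice lose only 3%. This fits the protective conditions, with cold isotonic medium, EGTA to chelate calcium and BSA to remove fatty acids. Nor has preparation left the organelles unable to respond, since the vehicle group falls by 20%. If mitochondria from infected livers tolerate the same handling less well, that is itself a consequence of infection. Preparation damage is therefore an unlikely explanation for the pattern.

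Provided the differences hold across the six mice per group, you could conclude that infection makes liver mitochondria markedly more prone to swelling, and that the stem fractions and artemether-lumefantrine each partly prevent this. Both halve the absorbance loss, removing about 60% of the excess over uninfected animals, without restoring normal behaviour. The result is consistent with reduced permeability transition, which inhibition by cyclosporin A would confirm. The protection applies to treatment of the whole animal and may follow from a lower parasite burden, as would be expected for the reference drug.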